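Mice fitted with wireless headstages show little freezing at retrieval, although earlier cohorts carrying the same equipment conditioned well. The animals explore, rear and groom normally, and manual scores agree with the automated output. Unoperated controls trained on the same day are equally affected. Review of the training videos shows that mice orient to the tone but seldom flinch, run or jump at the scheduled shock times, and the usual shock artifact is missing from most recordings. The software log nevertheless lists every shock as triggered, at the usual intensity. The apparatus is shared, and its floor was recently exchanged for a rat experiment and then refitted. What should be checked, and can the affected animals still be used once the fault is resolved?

The mice almost certainly aren't receiving the shock, since the log records only the command. Check these in order, with the shocker off for the first two:

1. Reseat the grid cable and inspect for bent pins.
2. Confirm that the mouse grid is fitted, clean, dry and not shorting against the tray.
3. Check the shocker's own settings, then measure current across all neighboring bars with the manufacturer's tester during a software-triggered shock. If it fails, swap the cable, then the scrambler.

The animals can probably be retrained, with protocol approval, but they aren't naive: tone exposure can weaken conditioning, and some may have received shocks. Use a new cue and context, check baseline freezing, and analyze them as a separate cohort. From now on, measure current before each training day.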